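A nickel column is meant to catch a protein by its histidine tag. Yet some soluble proteins fused to positively charged peptides run straight through. The tag is possibly hidden, although clumping or sticking to bacterial proteins could also be responsible. Overnight incubation with the mild detergent sarkosyl improves capture. The general point is that binding depends on access as well as amount.

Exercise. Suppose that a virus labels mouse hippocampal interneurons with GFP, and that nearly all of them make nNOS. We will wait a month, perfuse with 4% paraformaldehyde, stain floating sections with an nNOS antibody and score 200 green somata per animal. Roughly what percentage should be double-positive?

Solution. The score depends on a binder finding its site in treated material, and any obstruction will read as missing protein. The antibody stands in for the nickel, its site for the tag, and the falsely negative neurons for protein lost through the column. The obstruction here is probably caused by fixation.

The analogy suggests a low result but cannot supply the number. Depending on the antibody and cell population, you might see only about a third, against roughly three quarters after light fixation, although strongly expressing cells may stain adequately either way. You could easily discard a well-targeted virus.

The detergent remedy does not carry over. Instead, reduce both the strength and the length of fixation, using 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4, with no 4% step. Pilot one to four hours of immersion at 4°C, and stain some 4% tissue in the same batch. Pyramidal cells will now stain too, so they cannot be negative controls. Even the improved count will omit neurons whose nNOS shows only in their processes.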